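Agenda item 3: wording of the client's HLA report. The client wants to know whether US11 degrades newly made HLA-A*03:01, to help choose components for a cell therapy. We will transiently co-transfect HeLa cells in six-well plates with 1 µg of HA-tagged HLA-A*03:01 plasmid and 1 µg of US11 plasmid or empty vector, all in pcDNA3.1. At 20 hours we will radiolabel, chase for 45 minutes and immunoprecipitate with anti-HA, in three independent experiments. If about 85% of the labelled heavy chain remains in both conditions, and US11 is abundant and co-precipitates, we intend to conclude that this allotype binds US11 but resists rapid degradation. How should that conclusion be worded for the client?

Retaining 85% after 45 minutes implies a half-life of roughly three hours, whereas US11 can dispose of susceptible heavy chains within minutes. Our chase is therefore long enough. Plasmids delivered together mostly enter the same cells, so a large population expressing HLA without US11 is unlikely, and three experiments should expose ordinary scatter.

The harder comparison is between substrate supply and disposal capacity. A microgram of CMV-driven HLA plasmid can produce far more heavy chain per transfected cell than the endogenous genes do. US11 recruits the substrate, but removal depends on host Derlin-1, TMEM129 and p97, which we have not increased. If we make twenty chains for every one that pathway can clear, it could run flat out and remove only 5%, which we would not distinguish from the control. Abundant, co-precipitating US11 fits that queue just as well as it fits resistance, and replication would reproduce either.

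Resistance would also be surprising, since HLA-A molecules are generally good US11 substrates and A*03:01 has the typical HLA-A cytoplasmic tail. A C-terminal HA tag could interfere with that tail's role in degradation, although our tag position is not stated. Very fast destruction during labelling could also leave a stable remnant that looks resistant when normalised to time zero. An identically tagged, susceptible allotype would reveal whether the assay is blind for any of these reasons, and at present we have nothing showing that it can detect degradation.

We should write, “A*03:01 co-precipitated with US11; susceptibility to degradation remains undetermined because overexpression risks saturating the pathway.” Before the client chooses components, we should repeat with about tenfold less HLA plasmid and include identically tagged HLA-A*02:01 as a positive control. Saturation is unproven, but I am confident that the present design cannot establish resistance.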